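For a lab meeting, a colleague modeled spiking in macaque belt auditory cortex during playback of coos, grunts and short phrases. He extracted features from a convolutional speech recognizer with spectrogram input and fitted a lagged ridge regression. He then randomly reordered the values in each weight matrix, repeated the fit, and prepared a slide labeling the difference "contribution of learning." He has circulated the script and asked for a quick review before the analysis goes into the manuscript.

The slide's label cannot be justified until he runs a network with default initialization. Reordering preserves the distribution of trained weights, but those weights are typically larger than initial ones. In random positions they can destroy stimulus information, probably by pushing units into saturation. Small, full-rank initial matrices usually let most of it through. His difference may therefore include harm done to the control.

The essential repair is to build the recognizer anew without loading the checkpoint or its normalization statistics. He should leave fixed preprocessing alone and repeat this for several seeds.

He should then feed the recognizer's exact input into the same ridge regression at the same lags. Separately, he needs a strong acoustic baseline, chosen on validation data from representations including log-mel and a cochleagram. Uncompressed amplitudes alone would be too easy to beat.

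With those fits in hand, he can examine the ordering. Early layers of the fresh network ought to be about level with the input regression. A score far beneath it calls for a search for saturated or silent units. Falling below only the best acoustic baseline is acceptable if the recognizer uses an inferior spectrogram.

The revised slide should show trained minus re-initialized performance next to that baseline. He should expect a much smaller gain than a waveform model would show. His existing work fits into this identity:

trained − shuffled = (trained − re-initialized) + (re-initialized − shuffled).

The first bracket is the improvement over an untrained network, and the second is the consequence of his choice of control.

The second bracket cannot be guessed. Direct evidence is sparse, and activation functions and normalization may alter it. It also depends on the sounds, so he should calculate it separately for vocalizations and phrases. If the controls agree, his conclusion stands. Either way, the shuffled network still addresses whether the trained weight distribution alone suffices for prediction.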